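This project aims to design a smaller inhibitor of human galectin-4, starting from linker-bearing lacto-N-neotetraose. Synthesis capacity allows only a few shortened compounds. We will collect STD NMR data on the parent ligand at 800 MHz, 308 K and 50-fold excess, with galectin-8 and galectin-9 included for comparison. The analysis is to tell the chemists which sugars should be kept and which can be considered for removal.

Rationale. No sugar will be removed merely because it lacks STD. Galectin-4 broadens the internal galactose of this ligand so severely that it gives none, while the terminal galactose responds very strongly. Routine normalization would therefore recommend cutting a residue whose STD could not be measured. Because that residue responds strongly with galectin-8 and galectin-9, it would also suggest a selectivity difference that these data cannot establish.

Step 1. Before any mapping, we will record 1D proton spectra of the free ligand and of the ligand with each galectin at the STD ratio. Buffer, temperature and field will be the same throughout. The relaxation filter will be omitted because it suppresses broad resonances.

Step 2. From the overlays, each assigned signal will be classed as remaining sharp, markedly broadened or lost only with protein, or already broad when free. The last class, which includes the glucose beside the linker, will be reported as undetermined.

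Step 3. For proteins causing no marked selective broadening, as expected for galectin-8 and galectin-9, we will calculate (I_off − I_on)/I_off from the off-resonance and on-resonance intensities and scale the largest value to 100%.

Step 4. For a protein that does cause it, the entire percentage map will be excluded from design decisions. Our working alternative will be a qualitative map, with selectively broadened protons shown as probably involved and protons with clear STD shown separately.

Step 5. A residue will be nominated for removal on NMR grounds only if its signals stay sharp with galectin-4 and its STD is weak. Undetermined residues will not be described as dispensable.

Decision. The combined reading suggests that both galactoses participate in binding galectin-4. It cannot rank them, since the broadening could arise from a minor complex while the protein mainly binds the terminal residue. The first shortened candidates will therefore retain both galactoses.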